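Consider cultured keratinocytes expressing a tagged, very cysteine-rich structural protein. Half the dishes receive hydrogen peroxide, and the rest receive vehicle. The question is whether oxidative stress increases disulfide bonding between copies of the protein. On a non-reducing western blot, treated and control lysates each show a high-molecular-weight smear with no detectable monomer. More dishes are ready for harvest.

These lanes are at the ceiling of the assay. Once a subunit is tethered, further bonds add nothing to the oligomer fraction, and complete reduction would erase them all. The useful comparison lies between these extremes, where weakly tethered subunits should already have come free.

Harvest without reductant, including 100 mM N-ethylmaleimide to limit disulfide formation during extraction. If blocking alone yields a measurable mixture of forms, quantify that directly. Otherwise, distribute each lysate into SDS buffers with graded β-mercaptoethanol. Final concentrations of 0, 1, 4, 10 and 30% are a reasonable but unvalidated start. Keep the high doses, since an ordinary reducing buffer may leave much of this protein linked.

Match protein concentration, exposure time and heating, and load treated beside control at every dose. Transfer the whole gel with its wells, then calculate oligomer/(monomer + dimer + oligomer). Select a dose that leaves clear monomer and oligomer in the control, and repeat it with independent cultures. A credible difference keeps its direction across informative doses. It describes resistance to reduction and does not give the oligomer fraction inside cells.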